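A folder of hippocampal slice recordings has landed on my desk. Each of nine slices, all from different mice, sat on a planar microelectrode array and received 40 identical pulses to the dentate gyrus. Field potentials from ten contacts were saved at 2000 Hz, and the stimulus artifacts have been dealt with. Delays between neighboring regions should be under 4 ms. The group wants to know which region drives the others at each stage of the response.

Although these are slices, the statistics are those of evoked EEG, with repeated epochs, fast sampling and many lag coefficients. A General Linear Kalman Filter suits the question, but feeding it every pulse together at the usual adaptation setting of 0.02 risks an overfitted network in which the real driver is lost. I couldn't detect that from how closely it matches the traces.

So each pulse gets its own fit, with eight lags to span 4 ms and both constants at 0.02. I'll derive squared partial directed coherence from each fit and average over the 40 pulses and our band. Erratic links should fade while consistent ones persist, at the price of later peaks. A combined fit would call for dropping to around 500 Hz, which could erase these short interactions, or for constants near 0.001, which would give up its speed.

I know of no validation of these settings in slices. I'll check that early dentate outflow beats the runner-up when bootstrapped across slices, and that this holds with adjacent orders and constants.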